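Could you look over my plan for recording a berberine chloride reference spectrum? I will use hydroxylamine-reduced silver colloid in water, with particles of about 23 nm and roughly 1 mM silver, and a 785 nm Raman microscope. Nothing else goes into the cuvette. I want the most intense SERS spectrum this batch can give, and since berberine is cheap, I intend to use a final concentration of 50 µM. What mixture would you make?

Use about 1 µM. On this colloid, without an aggregating agent, berberine's signal peaks near there, is weaker at 0.5 and 5 µM, and lies on a low plateau from 10 to 100 µM. Your 50 µM would cost you signal.

Mix one volume of 20 µM berberine chloride with nineteen volumes of colloid, and measure immediately at 785 nm.

Before fixing the dose, scan final concentrations of 0.1, 0.5, 1, 5, 10 and 100 µM, since some other work reportedly finds no peak with this colloid. Expect nothing at 0.1 µM on your setup. Use a single batch and the same delay after mixing, because the signal fades over a day by amounts that differ with concentration. Compare the area of one resolved band, such as 1242–1308 cm⁻¹.

Let those areas decide. A monolayer calculation can miss the peak, and the aggregate extinction band near 700 nm is not an established guide to it. Record your reference at the dose with the largest area, which you should expect to be about 1 µM.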